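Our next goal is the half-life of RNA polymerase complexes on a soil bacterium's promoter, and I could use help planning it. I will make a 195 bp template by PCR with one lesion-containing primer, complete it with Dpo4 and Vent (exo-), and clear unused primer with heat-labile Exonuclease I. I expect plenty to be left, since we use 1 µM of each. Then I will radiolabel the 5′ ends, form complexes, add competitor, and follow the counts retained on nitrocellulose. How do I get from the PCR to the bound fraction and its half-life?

Your bound fraction assumes that the label is on full-length template, so the key step is a column cleanup between bypass and digestion. Exonuclease I added straight to a Dpo4/Vent (exo-) reaction containing spare primers and dNTPs can yield primer dimers. The basis is hands-on experience, not a controlled experiment. The likely cause is Dpo4 extending short primer pairings at 37 °C. Duplex dimers resist the nuclease, and their free 5′ ends would take up label and inflate your total counts.

1. Examine the PCR by PAGE for residual primers, which you should expect at your concentration, and column-purify it.
2. Carry out bypass for 1 h at 55 °C.
3. Immediately purify on another silica column. This removes both polymerases and their nucleotides, and will probably cost a little template.
4. Bring the DNA into an exonuclease-compatible buffer containing magnesium. Add 0.5 µl of heat-labile Exonuclease I per 100 µl and incubate for 4 min at 37 °C.
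5. Hold the tube on ice while the block heats to 80 °C, then inactivate for 1 min.
6. Column-purify, elute in 50 µl of 10 mM Tris-HCl, pH 8.0, and inspect by native and denaturing PAGE. Expect full-length template without a dimer band. Should one persist, compare the PCR, the finished bypass reaction, and digests with and without cleanup on a sensitively stained gel. Dimers that predate digestion require fixing that earlier step or gel-purifying the template.
7. Label the clean DNA and remove the unincorporated label. Form complexes, add competitor, and filter equal aliquots over time alongside a protein-free blank.
8. Subtract the blank from the retained counts and divide by the input counts to obtain the bound fraction. For a single decay phase, fit f(t) = f₀ exp(−kt) and report the half-life as ln(2)/k.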